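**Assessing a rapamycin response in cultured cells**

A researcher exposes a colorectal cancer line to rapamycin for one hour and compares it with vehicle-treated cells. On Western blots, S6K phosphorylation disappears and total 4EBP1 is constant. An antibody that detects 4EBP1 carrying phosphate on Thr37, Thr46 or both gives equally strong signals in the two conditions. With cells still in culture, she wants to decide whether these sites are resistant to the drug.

The telling detail is that the antibody needs only one of two neighbouring phosphates. Its signal pools two populations:

Pooled fold change ≈ f × single fold change + (1 − f) × double fold change

Here f is the singly phosphorylated form's share of baseline signal. If f were one third, doubling the single form and halving the double would leave the blot unchanged. The forms must therefore be measured separately, which their masses allow.

1. Choose a protease that spares the epitope and leaves both sites on one peptide. Predict masses, including missed cleavages, allowing 79.97 Da per phosphate.
2. Grow vehicle cells in light SILAC medium and treated cells in heavy, then combine equal protein.
3. Denature, reduce, alkylate and digest 100–200 µg, and desalt on C18.
4. Incubate overnight at 4°C with the same antibody, covalently coupled to magnetic beads. On separate beads, capture an unmodified 4EBP1 peptide.
5. Wash with PBS, 10 mM ammonium bicarbonate and water, beginning with buffered 1 M KCl if background is high.
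6. Elute as small MALDI spots with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid. Verify identities in reflector mode or by MS/MS, and quantify in linear mode.
7. Match isotope partners. Lys8/Arg10 labels add 8 Da per lysine and 10 Da per arginine.
8. Divide each form's heavy/light ratio by that of the unmodified peptide, and report both results.

A fall in the double form shows a response, whatever the blot suggests. Direct evidence for masking is limited, so test it in the cells at hand. Replicate the captures, check that missed-cleavage versions agree, and confirm that swapping labels inverts the ratios.

Peak heights across forms do not give occupancy, because capture and ionisation efficiencies can differ. Locating the single form's phosphate requires MS/MS.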